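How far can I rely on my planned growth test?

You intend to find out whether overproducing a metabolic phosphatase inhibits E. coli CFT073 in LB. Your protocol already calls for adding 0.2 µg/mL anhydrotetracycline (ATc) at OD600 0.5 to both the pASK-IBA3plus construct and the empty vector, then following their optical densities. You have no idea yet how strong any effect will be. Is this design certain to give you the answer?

It is the right design and will reveal a strong inhibitor, but it is not guaranteed to catch a gentle or slow-acting one. Cultures have only a few doublings left after OD600 0.5, which gives small differences little time to build. A slight residual burden from the vector could go unseen for the same reason.

Resist moving ATc to inoculation just to gain time. At that stage, your dose slows CFT073 in LB whenever it carries pASK-IBA3plus, even with nothing inserted. Plasmid-free cells show no significant slowing, so they would give false reassurance. The phosphatase could then appear inhibitory beside its uninduced culture. It is also possible, though not established, that a sluggish empty-vector control would disguise a real effect. At OD600 0.5, ATc has no detectable effect on that control's growth.

Run the test this way:

1. Set up the construct strain, the empty-vector strain and plasmid-free cells, with three independent cultures of each and no inducer.
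2. Let every culture reach OD600 0.5. Set aside an uninduced portion and bring the remainder to 0.2 µg/mL ATc.
3. Continue the OD600 readings, and check that the empty vector traces the same curve with and without ATc.
4. Read the induced construct against the empty vector induced at that density.

If the construct stops or falls clearly behind, attribute the inhibition to expression of the phosphatase. If it keeps up, record that you detected no inhibition within this window, without calling the protein harmless.

Where a mild effect would matter to your project, qualify a longer window before using it. Grow the empty-vector strain in your normal medium and antibiotic, with and without ATc at the earlier time you have in mind. Overlapping curves make that time a reasonable choice. Until you have them, keep your protocol and induce at OD600 0.5.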